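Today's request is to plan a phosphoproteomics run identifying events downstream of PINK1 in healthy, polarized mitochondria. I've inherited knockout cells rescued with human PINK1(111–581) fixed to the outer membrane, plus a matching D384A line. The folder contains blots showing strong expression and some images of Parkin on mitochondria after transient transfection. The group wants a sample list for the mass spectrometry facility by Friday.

The comparison only works if these lines differ in kinase output, and nothing in the folder measures that. Those Parkin images might reflect high expression or feedback amplification. Tethered PINK1 can pile up with no detectable ubiquitin or Parkin phosphorylation, probably because it never engages TOM. Adding uncoupler may not help. I could be paying to compare two negatives.

The boundary is fine, since starting at Ile111 preserves the predicted helix that contacts the C-terminal extension. Delivery is my concern.

So a pilot comes first. I'll add wild type and HSP60–PINK1(111–581) at controlled levels, give vehicle or 10 µM CCCP for three hours, and check OPA1 cleavage and basal PINK1 processing. Then I'll quantify mitochondrial PINK1, phospho-Ser228 and phospho-Ser65 ubiquitin, each relative to mitochondrial loading and then depolarized wild type.

Published experience is mixed, so our own cells must settle this. Any signal from the tether earns an expression titration, with recruitment scored alongside. If it stays silent while the controls respond, I'll submit depolarized wild type versus D384A and explain that this no longer addresses polarized mitochondria.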